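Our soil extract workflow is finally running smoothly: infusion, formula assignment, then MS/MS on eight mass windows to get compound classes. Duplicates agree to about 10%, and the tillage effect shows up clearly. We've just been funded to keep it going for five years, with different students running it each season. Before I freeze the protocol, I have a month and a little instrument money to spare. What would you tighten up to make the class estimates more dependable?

I'd spend most of the month testing accuracy with known additions, since duplicates can share a bias. Each window fragments many precursors together, and classes differ in how readily they ionise and break. Spike two or three standards per class, chosen to fall within your windows, into contrasting extracts at three levels. Check that the right class rises proportionally and the others hold steady before normalisation.

Audit the formulas too, since clean peaks, especially CHOS ones, can hide ions containing P, Cl or F. How often is unknown. Before any subformula filtering, match precursor minus fragment masses against losses containing those elements. Flag peaks where these recur more than decoy losses, and check them by higher resolution or isotopologues before assigning classes.

Then protect against five years of drift:

- Freeze about 200 single-use aliquots of pooled extract at −80 °C, and run one every ten samples. Extract a homogenised reference soil and a blank with every batch.
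- Fix carbon concentration, ion load, isolation width and collision energy, tracking a standard's fragment ratio to catch energy drift.
- Have a second person run the written protocol unaided on three days. Set provisional control limits from those runs and yours, and have each student meet them.
- Randomise run order, lock software versions, and archive raw files and spare soil.

Put the money into LC-MS/MS or ion mobility on about six samples spanning the tillage contrast, to see how much co-isolation distorts the classes. Merge any you cannot distinguish, and report the results as relative signal, since they aren't shares of soil carbon.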